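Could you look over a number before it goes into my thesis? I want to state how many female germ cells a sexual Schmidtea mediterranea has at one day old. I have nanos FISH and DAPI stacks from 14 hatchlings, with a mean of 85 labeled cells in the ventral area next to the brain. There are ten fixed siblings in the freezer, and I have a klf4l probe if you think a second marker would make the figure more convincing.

Your likely answer is nearer 34 than 85. Only about two in five nanos-expressing cells in that area carry piwi-1, as germ cells should. The others appear to be somatic, although their identity is unconfirmed. The dorsolateral testis region has no such excess.

Spend the siblings on nanos plus piwi-1, with DAPI. Requiring klf4l would discard nearly half the true female cells. Accepting either klf4l or nanos would leave the overcount intact, because klf4l cells already express nanos.

Begin by making sure that nearby neoblasts and almost all dorsolateral nanos cells show piwi-1, since weak staining would cause false exclusions. Then step through individual optical sections, skipping the eyes and judging each channel independently. Record the nuclei surrounded by both transcripts as germ cells, and keep nanos-only cells in another column.

For each sibling, divide anteroventral double positives by all anteroventral nanos cells. Multiply your earlier counts by the mean fraction, carrying the variation between animals into the uncertainty. Until then, label 85 × 0.4 = 34 as an estimate, because that default factor has little independent support.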